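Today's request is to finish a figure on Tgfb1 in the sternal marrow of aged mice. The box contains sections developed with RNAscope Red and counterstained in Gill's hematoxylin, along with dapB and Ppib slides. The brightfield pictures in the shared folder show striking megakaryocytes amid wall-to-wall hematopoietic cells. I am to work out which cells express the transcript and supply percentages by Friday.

I can believe the megakaryocytes, but I cannot yet say anything about their neighbors. A few red specks in a thin rim of cytoplasm could vanish among all those dark nuclei. Counting from this folder would probably shortchange the small cells.

What I need most is microscope time. The precipitate emits in the TRITC/Cy3 channel, so I can rephotograph these very sections in both modes. Megakaryocytes may saturate at the exposure that reveals weak dots, which means taking a short exposure too. Bone and erythrocytes glow by themselves, so I will distrust smears and spots that show in green.

Using identical settings on dapB, I will fix cutoffs that admit under 1% of its cells. Then I will assign fluorescent dots to brightfield outlines, setting ambiguous ones aside. Ppib must be convincing before I write "not detected".

These cutoffs are unvalidated precautions, so I will nudge them and see whether my conclusion holds. Friday's figure gets paired panels, with brightness and percent positive plotted separately, since the brightest source may be one of many.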